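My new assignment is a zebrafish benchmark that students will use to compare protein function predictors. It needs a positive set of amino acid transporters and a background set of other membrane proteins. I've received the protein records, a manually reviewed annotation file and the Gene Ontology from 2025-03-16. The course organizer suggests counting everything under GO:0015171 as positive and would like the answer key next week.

First I must read the definitions of all descendant terms that supply proteins, asking of each whether an amino acid travels through the membrane. Where the answer is no, I'll walk up the is_a chain until I find the link that isn't true.

Glutamate-gated ion channels (GO:0004970) fail that test, yet this release counts them among the descendants. Glutamate merely opens a passage for inorganic ions. Manual review of annotations offers no protection, because the mistake sits between terms. Zebrafish have duplicate copies of many of these receptor genes, so I'll count how many my file would admit. Each would penalize a student whose predictor correctly rejected it.

My allowed list will be the root plus its descendants, less each misplaced branch in full. Positives will need a valid direct annotation to that list, since inherited annotations may preserve the mistake. Afterwards I'll review families and domains to make sure real carriers remain and receptors are out.

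High benchmark scores wouldn't validate the key. A model can easily learn to recognize a coherent family under the wrong name.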